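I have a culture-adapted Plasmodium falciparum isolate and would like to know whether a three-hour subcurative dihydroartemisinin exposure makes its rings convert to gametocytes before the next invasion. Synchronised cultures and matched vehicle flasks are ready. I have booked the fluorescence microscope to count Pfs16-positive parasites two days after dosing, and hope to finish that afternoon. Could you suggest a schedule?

Finishing that afternoon could lead you to report induction when no additional gametocytes develop. Dihydroartemisinin can raise Pfs16 positivity alone in the exposed cycle, and vehicle flasks will not expose this. The evidence is sparse, so check both readouts in your isolate.

- **On day 0,** pulse at a dose most parasites survive, verified in an unblocked parallel culture. Wash, then stop multiplication with N-acetylglucosamine.
- **On day 1,** determine each flask's parasitaemia ahead of schizont rupture.
- **At about 48 hours after invasion,** stain aliquots kept from egress with ML10. Record this as marker positivity.
- **On day 4,** make the count that answers your question. Score only clearly D-shaped or elongated gametocytes per red cell by Giemsa. Divide by day-1 parasitaemia and multiply by 100. Report gametocytaemia too, in case the denominator shrank.
- **Afterwards,** smear both arms again for delayed gametocytes.

Compare treated-to-vehicle ratios, and accept increased conversion only with support from morphology or an independent reporter such as gexp02, which also helps reveal converts that later died. A negative result leaves other stages and the following cycle untested.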